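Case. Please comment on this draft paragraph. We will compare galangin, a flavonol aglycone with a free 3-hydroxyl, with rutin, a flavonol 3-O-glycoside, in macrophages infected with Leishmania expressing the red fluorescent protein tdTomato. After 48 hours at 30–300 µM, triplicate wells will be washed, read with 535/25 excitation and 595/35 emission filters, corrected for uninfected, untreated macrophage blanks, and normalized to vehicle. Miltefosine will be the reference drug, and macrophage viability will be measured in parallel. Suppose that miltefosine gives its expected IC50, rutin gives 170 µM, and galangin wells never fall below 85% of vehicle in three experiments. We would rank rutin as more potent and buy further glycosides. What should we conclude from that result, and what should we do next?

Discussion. Let's start with what that 85% contains. It is all the light passing the filters from a washed, treated well, minus the light from macrophages that never saw compound. It tracks living parasites only if dead ones lose their signal and the treatment contributes none of its own.

Could tdTomato linger after killing? Miltefosine gives its expected IC50, so the reporter can fall within 48 hours. Could macrophage loss mislead us? That would lower the signal, so it cannot explain galangin's high readings, and your viability assay covers it for rutin. Poor solubility might cap galangin's activity, but that would not make the comparison optically unfair.

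Added light might. From known flavonol chemistry, a free 3-hydroxyl allows excited-state proton transfer and metal binding, both of which can give strong, shifted fluorescence, especially in proteins and membranes. Rutin has that position blocked by sugar. Galangin is also lipophilic and likely to stay in cells through washing, whereas rutin should mostly rinse away. Your untreated blank subtracts none of this. Rising galangin fluorescence could therefore replace falling parasite fluorescence and flatten the curve.

Against that, flavonols usually absorb well below 535 nm and emit mainly green, so your filters would catch only a tail or a shifted, bound form. Still, at up to 300 µM, with cellular accumulation, a tail could rival a modest amastigote signal. I wouldn't claim it has happened, but it is a credible risk, and it follows exactly the structural difference on which you would base the purchase. Miltefosine cannot test it.

So I would conclude only that rutin weakly lowers the reporter signal and that galangin's potency is unresolved. Repeat the dose series with uninfected macrophages given each compound concentration and washed identically, and count amastigotes per macrophage in the infected wells after Giemsa staining. Let those counts set the ranking, and hold the glycoside order until they show that rutin really does clear more parasites.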